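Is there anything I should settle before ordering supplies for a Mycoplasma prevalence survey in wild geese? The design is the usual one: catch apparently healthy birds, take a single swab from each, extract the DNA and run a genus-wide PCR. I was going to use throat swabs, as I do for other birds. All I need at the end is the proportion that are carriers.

Best answer: Spend your single swab on the cloaca, rolling it gently against the wall 1–2 cm in. Your habit suits mycoplasmas that inhabit airways, but those of geese mainly occupy the cloaca and reproductive tract, including in thriving wild flocks. A population in which most birds are carriers can look almost clear from throat samples, and broad primers cannot repair that. The size of the gap rests on little data, so if you are allowed, sample a subset at both ends and see which site finds birds that the other misses.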